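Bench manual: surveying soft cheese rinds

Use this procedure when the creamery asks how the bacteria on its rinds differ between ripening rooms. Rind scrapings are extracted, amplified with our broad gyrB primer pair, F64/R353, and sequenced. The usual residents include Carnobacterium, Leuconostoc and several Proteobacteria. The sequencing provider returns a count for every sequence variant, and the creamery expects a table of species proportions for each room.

1. Classify variants against both gyrB and its paralogue parE, because these primers amplify both in Firmicutes.
2. Retain the parE hits. They make up most Carnobacterium and Leuconostoc reads, so removing them shrinks those counts severalfold while sparing Proteobacteria.
3. Report (species gyrB + species parE) / (all gyrB + all parE) for each sample. Leave sums unhalved, since pooling does not generally inflate these species.
4. Verify with a mock community and 16S, because the estimates are semiquantitative, little tested on rinds, and may miss whole genera.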